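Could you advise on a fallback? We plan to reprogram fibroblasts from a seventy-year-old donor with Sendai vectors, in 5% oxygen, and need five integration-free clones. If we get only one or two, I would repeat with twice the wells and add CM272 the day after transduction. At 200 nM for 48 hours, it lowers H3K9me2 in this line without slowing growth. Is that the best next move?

Most people would ask about the drug's narrow dose window, but your growth data cover that.

My concern is that you would be changing the state of a cell in which your vector still has to multiply its RNA. Cells can grow perfectly well while mounting an antiviral response that stops such a vector, so a tolerated additive may still cut off delivery.

CM272 induces type I interferon response genes in fibroblasts, and Sendai is your only source of factors. Adding the drug after transduction can take you from a few colonies to none. Interferon is the likely explanation, though it is unproven and the evidence is thin. You might then write off a donor whose cells can be reprogrammed.

Please treat that combination as a possible complete failure, which doubling the wells is unlikely to fix. Either repeat Sendai at the larger scale with no CM272, or change vector. The drug roughly triples lentiviral colonies without boosting transgene expression, but since you need to avoid integration, choose episomal plasmids, where it helps similarly. Give your 200 nM for 48 hours after transfection, keep matched vehicle wells, and compare colonies per cell seeded around day 30.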